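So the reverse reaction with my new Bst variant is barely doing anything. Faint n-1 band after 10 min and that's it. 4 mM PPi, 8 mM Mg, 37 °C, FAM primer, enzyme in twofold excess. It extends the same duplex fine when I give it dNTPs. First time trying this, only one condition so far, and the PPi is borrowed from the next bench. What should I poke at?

My bet is that the conditions are simply slow. Pyrophosphorolysis is far slower than extension, and 37 °C is cold for Bst. I'd check these in order:

1. Temperature and time. Try 50 to 55 °C, if the duplex stays annealed, and sample out to 60 minutes.
2. Magnesium pyrophosphate precipitation. Your concentrations can precipitate, so spin a mock reaction and look for a pellet. Try 1 and 2 mM PPi, adding the Mg separately at the start.
3. The borrowed PPi. Make fresh stock and adjust it to your reaction pH, since the tetrasodium salt is strongly alkaline.
4. Reincorporation of the released dNTP. If n-1 appears early and then plateaus, lower the DNA concentration or add apyrase to remove the nucleotide.

For one informative gel, run fresh PPi at 1 and 4 mM, at both temperatures, sampling at 2, 10, 30 and 60 minutes. Include a no-PPi lane to confirm that the faint band is real, and parent Bst if you have it.

If the parent works and the variant doesn't, you may have a real phenotype. If both stay slow, try a duplex with a different terminal base pair, since rates depend strongly on sequence, and check the preps for pyrophosphatase, which would destroy PPi while leaving extension looking fine.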